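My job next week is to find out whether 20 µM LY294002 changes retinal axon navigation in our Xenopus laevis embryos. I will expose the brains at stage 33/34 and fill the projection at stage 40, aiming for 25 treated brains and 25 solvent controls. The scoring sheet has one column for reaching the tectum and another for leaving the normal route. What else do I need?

Above all, I need a width ratio for every well-filled brain, even when the tectum is innervated. This drug can halt many axons at the mid-diencephalic turn while others arrive, so both columns could pass a tract narrowed by half. Working blind, I will divide the greatest width past the turn by the width straight across the turn and compare with controls. I will check both widths for spreading, look for endings at the turn, and keep later embryos to test for catch-up. The ratio goes on the sheet today.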